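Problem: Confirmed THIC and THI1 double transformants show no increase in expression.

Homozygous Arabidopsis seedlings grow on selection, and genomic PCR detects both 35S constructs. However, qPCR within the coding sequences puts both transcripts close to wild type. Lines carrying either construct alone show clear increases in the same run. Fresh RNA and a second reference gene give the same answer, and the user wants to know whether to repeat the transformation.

Possible cause: The transgenes are active, but native expression has fallen, and the assay adds the two together. Thiamin pyrophosphate (TPP) represses native THIC through its riboswitch. THI1 has no such switch but can also decline. Such plants may contain more than ten times the normal free thiamin. This explanation rests on limited, indirect evidence, which you can test by amplifying a native-only untranslated region.

Remedy: Retain the lines and work through these steps.

1. Assay a transcribed, construct-specific region for each gene. Wild type must give no signal.
2. Express the results relative to a weak, verified overexpressor. Do not subtract them from totals calibrated to wild type.
3. Harvest RNA and metabolite samples from the same plates at a fixed hour. Measure thiamin, thiamin monophosphate and TPP by LC–MS/MS.
4. Report free thiamin and total B1 separately, because most B1 is normally TPP and the total moves much less.

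Decision: Detectable transgene RNA with elevated thiamin identifies a working line. Consider retransforming when that RNA is missing and the metabolites look like wild type.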